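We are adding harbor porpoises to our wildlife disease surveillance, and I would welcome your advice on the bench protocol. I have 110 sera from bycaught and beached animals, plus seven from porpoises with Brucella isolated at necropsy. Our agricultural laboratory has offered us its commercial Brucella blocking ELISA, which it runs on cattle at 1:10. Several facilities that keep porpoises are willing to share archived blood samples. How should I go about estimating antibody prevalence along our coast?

Titrate known-positive and known-negative porpoise sera to choose a dilution before you test the survey animals. A blocking kit will produce readings for any species, but it counts everything that impedes its antibody as a response. In dolphins, livestock dilutions can make anywhere from several percent to about a quarter of unexposed animals look positive, probably through nonspecific or cross-reactive blocking. The provisional remedy there is 1:20 with INgezim Brucella Compac 2.0, but a different species or kit needs its own check.

1. Put most of your effort into the negatives. Seek dozens of porpoises under human care with prior negative serology, no compatible disease and no wild contact. Rescued animals fall short of that standard, and your bycaught animals cannot substitute. If few qualify, state that specificity is poorly established.
2. Use the seven culture-confirmed animals as positives.
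3. Load both sets in duplicate at final dilutions of 1:5, 1:10, 1:20 and 1:40. For 100 µL wells, use 20, 10, 5 and 2.5 µL serum, respectively, and make up the volume with diluent.
4. Work out percent inhibition as 100 × (1 − sample optical density / negative control optical density). Plot the two sets against the kit's cut-off at each dilution.
5. Consider only dilutions with no false positives, and select the one that retains the most confirmed cases. The most dilute option may erase real responses.
6. Challenge your selection with fresh reference animals where possible. Then test the 110 sera, giving confidence intervals for prevalence and for assay performance.

With so few positives, treat the outcome as tentative. Early infections may escape detection, and decomposed samples may not behave like sera from living animals. Keep ELISA reactors in your count even if Rose Bengal is negative, and describe them as exposed unless culture and PCR confirm infection.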